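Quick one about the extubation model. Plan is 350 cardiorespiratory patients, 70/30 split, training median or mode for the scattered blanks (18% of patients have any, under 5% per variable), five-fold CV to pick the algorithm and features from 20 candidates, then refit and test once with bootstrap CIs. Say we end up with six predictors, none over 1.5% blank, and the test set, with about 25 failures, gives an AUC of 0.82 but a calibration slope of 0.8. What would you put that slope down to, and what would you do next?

The slope measures how steeply the observed log-odds of failure rise with your predicted log-odds. Taken literally, 0.8 means the predictions are somewhat too extreme, which is compatible with good ranking and an AUC of 0.82.

Median or mode filling could affect it, since it ignores relationships between predictors. But with six predictors each at most 1.5% blank, no more than roughly nine of your 105 test patients would be affected, usually in just one value. Those few predictions would have to be badly wrong to take 0.2 off the slope, and inserting a typical value generally makes a prediction less extreme. I'd dismiss that explanation.

Overfitting is more credible. You would have roughly 58 training failures for choosing among 20 candidates and several algorithms. Selection favours effects that look large by chance, and refitting on the same patients preserves that exaggeration. A true slope around 0.8 would be unsurprising.

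Then consider what a perfectly calibrated model would show. With 25 failures and this AUC, the slope's standard error is roughly 0.2, so your interval would run from about 0.4 to 1.2. A model with a true slope of 1 would return 0.8 or lower roughly one time in five or six.

I'd put the slope down to test-set sampling noise, probably on top of modest overfitting, and this sample cannot separate the two. Report it with its interval, calibration-in-the-large and a calibration plot, and keep the imputation as planned. Next, bootstrap the whole development procedure in the training data, including feature and algorithm selection, to estimate the optimism-corrected slope. If that is also below 1, shrink or penalize the model and re-estimate the intercept. Avoid rescaling by the test set's 0.8, and validate the final model in a new cohort, ideally with at least 100 failures.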